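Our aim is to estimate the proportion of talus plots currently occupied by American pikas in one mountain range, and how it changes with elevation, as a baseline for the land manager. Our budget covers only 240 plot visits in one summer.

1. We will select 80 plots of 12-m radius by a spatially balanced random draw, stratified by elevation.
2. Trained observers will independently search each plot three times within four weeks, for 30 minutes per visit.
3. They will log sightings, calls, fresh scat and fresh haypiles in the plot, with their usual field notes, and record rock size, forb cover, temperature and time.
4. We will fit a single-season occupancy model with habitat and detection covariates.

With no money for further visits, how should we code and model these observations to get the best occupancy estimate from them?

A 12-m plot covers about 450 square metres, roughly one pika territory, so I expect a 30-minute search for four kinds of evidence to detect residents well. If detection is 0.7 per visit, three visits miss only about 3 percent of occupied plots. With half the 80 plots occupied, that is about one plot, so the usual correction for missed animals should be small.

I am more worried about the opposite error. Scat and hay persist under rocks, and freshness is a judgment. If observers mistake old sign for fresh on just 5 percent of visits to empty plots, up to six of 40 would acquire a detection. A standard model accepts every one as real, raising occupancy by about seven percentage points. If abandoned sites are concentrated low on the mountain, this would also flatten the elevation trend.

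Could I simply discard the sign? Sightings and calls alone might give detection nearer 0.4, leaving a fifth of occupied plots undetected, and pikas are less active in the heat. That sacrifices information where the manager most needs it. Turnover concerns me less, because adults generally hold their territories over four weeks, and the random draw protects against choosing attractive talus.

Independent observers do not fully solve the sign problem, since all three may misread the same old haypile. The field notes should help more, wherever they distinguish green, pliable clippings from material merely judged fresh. But which records could really never come from an empty plot? Even green clippings might be a woodrat's, and a call that seems to be inside a 12-m radius might come from the next territory. Conversely, pika pellets still held together by fresh mucus must be recent and local. Certainty therefore has to be judged record by record. I would count that scat and confident sightings as unambiguous, leaving calls, other scat and lone haypiles ambiguous.

Because these cues are missed and mistaken for different reasons, one shared error rate risks distorting the estimate. I would code each separately on every visit and give it its own true and false detection probabilities, with unambiguous records fixing the plot as occupied. Keeping those rates mostly constant, apart from temperature on true detection of calls, should make the model manageable with 80 plots. Occupancy would depend on elevation, with strata weighted by talus area. Since repeated misreadings could still mislead it, I would report a fit using only unambiguous records alongside.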